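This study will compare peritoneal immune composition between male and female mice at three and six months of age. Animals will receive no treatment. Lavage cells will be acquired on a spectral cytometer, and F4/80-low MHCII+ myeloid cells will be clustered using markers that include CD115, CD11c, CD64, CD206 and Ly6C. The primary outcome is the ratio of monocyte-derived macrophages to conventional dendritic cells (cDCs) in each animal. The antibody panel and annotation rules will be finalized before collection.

Clusters will not be assigned a lineage solely on CD115 expression. The CD115+ CD11c+ compartment includes both macrophages and apparent cDCs, and CD64 and CD206 cannot reliably partition it. Labeling it entirely as macrophages would raise the numerator and reduce the denominator, potentially by different amounts in each group.

Intracellular RELMα will therefore be stained after cold surface labeling, fixation and permeabilization. Positivity will be defined against an identically treated fluorescence-minus-one sample.

The outcome will be calculated as (M + pD)/(C + (1 − p)D). Here M counts CD115+ CD11c− cells irrespective of RELMα, C counts CD115− CD11c+ cells, D counts double positives, and p is their RELMα+ proportion in that animal. Ly6C+ RELMα− double positives will be transferred to the numerator as probably monocyte-derived. Double negatives will be reported separately.

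Where RELMα resolution is poor, we will present the range from M/(C + D) to (M + D)/C. Because validation of this classification is limited, any group difference that hinges on it will require confirmation through CCR2 or Flt3L dependence.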